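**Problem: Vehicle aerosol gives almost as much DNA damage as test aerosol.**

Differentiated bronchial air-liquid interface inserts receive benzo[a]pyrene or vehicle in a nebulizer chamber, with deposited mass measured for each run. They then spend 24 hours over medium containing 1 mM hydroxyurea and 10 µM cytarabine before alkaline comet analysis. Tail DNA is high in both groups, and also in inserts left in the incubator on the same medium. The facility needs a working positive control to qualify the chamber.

Reduce the basal inhibitors to 0.25 mM hydroxyurea and 2.5 µM cytarabine before adjusting the nebulizer. The damaged incubator controls point away from aerosol delivery. Full-strength inhibitors, though acceptable for monolayers, cause background breaks in differentiated tissue and leave little room for a positive response. Some inhibition is still needed to keep excision repair gaps open.

1. Prepare media with 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, paired with 0, 1.25, 2.5, 5 and 10 µM cytarabine.
2. Rinse away mucus and expose inserts on each medium to vehicle or benzo[a]pyrene. Aim to deposit about 0.57 µg/cm². Raising the deposit to overcome background is risky, as cytotoxicity can emerge around 1.14 µg/cm² with inhibitors.
3. Harvest at 24 hours and determine each insert's median tail DNA.
4. Adopt a medium that gives a clear response with controls around 20%, and no higher than 20–30%. Verify that lactate dehydrogenase release and barrier resistance remain normal.

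These starting values have limited support, all from liquid dosing, so rely on your chamber titration for the final choice.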